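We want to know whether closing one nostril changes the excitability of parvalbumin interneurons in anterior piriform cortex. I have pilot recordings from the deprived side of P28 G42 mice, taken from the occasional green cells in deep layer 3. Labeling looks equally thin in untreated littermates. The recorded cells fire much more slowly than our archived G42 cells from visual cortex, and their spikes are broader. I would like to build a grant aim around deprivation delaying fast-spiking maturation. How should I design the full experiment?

Build the experiment on PV-Cre mice, comparing deprived and sham piriform cortex, and hold off on the maturation claim. Thin, deep labeling in untreated animals warns that G42 may select a different cell type here. Even without deprivation, piriform G42 cells have roughly 450 MΩ resistance, 1 ms spikes, pronounced adaptation and top rates around 70 Hz. Set beside visual cortex cells, they would look immature whether or not your treatment did anything.

I would work in this order.

1. In untreated animals, compare the number and depth of G42 cells with PV-Cre labeling or parvalbumin staining. This shows how far your sample departs from the population in your aim.

2. Patch piriform G42 cells in untreated littermates. This is the decisive check on your pilot, and it matters because existing reference data are slim. Divide the voltage change you want by the resistance to set your steps: 5–10 pA gives about 2–5 mV. Approach rheobase in 10 pA increments.

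3. In those slices, also patch green neocortical cells, sampling at about 50 kHz for their brief spikes. Ordinary fast spiking would make a preparation problem unlikely.

4. Collect an untreated piriform PV-Cre baseline, anticipating about 75 MΩ, 0.4 ms spikes and rates near 190 Hz. Pool these with the untreated G42 cells and z-score resistance, time constant, rheobase, spike width, maximum rate, sag, last/first interval ratio and interval variability. Apply Ward's clustering. If piriform G42 cells fall on a separate branch, they cannot stand in for parvalbumin cells in your proposal.

5. Confirm parvalbumin by staining in both lines, since its presence in piriform G42 cells is still an open question.

6. Compare deprived and sham PV-Cre cells at matched age, layer and temperature, treating the animal as the unit of replication.

Your pilot remains useful for a separate question about G42 cells, once it has its own piriform controls.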